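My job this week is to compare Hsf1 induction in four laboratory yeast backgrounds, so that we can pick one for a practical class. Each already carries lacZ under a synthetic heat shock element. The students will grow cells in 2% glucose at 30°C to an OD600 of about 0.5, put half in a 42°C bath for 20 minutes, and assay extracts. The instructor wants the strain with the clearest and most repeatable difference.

Is the construct we have sufficient for choosing? I would doubt it if the class were surveying different stresses. A good heat signal cannot promise sensitivity to anything else, and this kind of reporter may overlook glucose starvation, just as tagged Hsp26 or Btn2 may overlook peroxide. Labs have not all found the same thing, so anyone extending the exercise that way should try both types on each stress first.

But the students will only heat exponentially growing cells. That is a condition in which any of these reporters should work, and I am drawing no conclusion about another stress. Tagging native genes in four backgrounds would add work without helping the choice.

I will go ahead with lacZ alone. For each background, I will grow three independent cultures, split them, and follow the class protocol. Then I will calculate β-galactosidase activity per milligram of protein and take the ratio of the heated half to the half left at 30°C. The strain with a large, consistent ratio gets my recommendation.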